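Functions share hardware, so a change aimed at one often hits another, and the first gets credit for both. The scaffold protein TKS5 shows this well. A double mutation intended to stop lipid binding keeps it off endosomes, but mostly because association with a membrane protein disappears too. Lipid makes only a modest contribution.

My other reading was on antibody mapping. Restoring a missing sugar on HIV's envelope is supposed to block only antibodies against the bare patch. One such mutation also blocks those against an adjoining surface, so they get counted under the wrong heading.

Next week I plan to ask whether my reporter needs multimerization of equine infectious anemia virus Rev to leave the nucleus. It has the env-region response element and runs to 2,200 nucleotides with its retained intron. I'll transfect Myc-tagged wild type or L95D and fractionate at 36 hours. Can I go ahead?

Here's another supposedly selective change, whose side effects would be scored as its intended effect. Self-association corresponds to TKS5's lipid binding, and nuclear localization to its lost partner, for L95D disrupts both. Export would fail regardless, and I'd declare multimerization essential.

Unlike the TKS5 double mutant, a single substitution can't be split. Instead I'll put an SV40 nuclear localization signal on L95D's C-terminus and check it by immunofluorescence. Substantial export would argue that poor multimerization is tolerated. A modest drop would be ambiguous, since rescue is incomplete, so I'll include the milder, normally localized E109K. Dependence tends to climb with length, so my conclusion will name this 2,200-nucleotide RNA only.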